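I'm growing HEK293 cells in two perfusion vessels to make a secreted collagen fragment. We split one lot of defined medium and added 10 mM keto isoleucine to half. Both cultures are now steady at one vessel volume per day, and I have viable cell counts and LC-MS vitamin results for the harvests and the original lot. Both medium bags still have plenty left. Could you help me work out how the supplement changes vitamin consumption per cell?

Sample both bags first, because the original lot may not represent what the supplemented cells received. At around 10 mM, keto isoleucine can remove over half the riboflavin before medium meets cells. That estimate is rough and may not transfer to your formulation. Thiamine can form adducts when warm, but its level stays essentially unchanged.

1. Quantify riboflavin in each bag with a labeled internal standard to exclude ion suppression. Check pH, osmolality and keto acid concentration too.
2. Hold cell-free portions under your storage and vessel conditions, and measure again to establish hold times and chemical loss.
3. Calculate q = D × (Cin − Cout)/Xv from each vessel's perfusion rate, measured inlet and outlet concentrations, and viable cell density. Subtract chemical loss inside the vessel. Using the original lot as Cin would credit the cells with riboflavin that vanished in the bag.
4. If the bags differ beyond assay variability, restore riboflavin, confirm its level, and see whether the supplement's effect persists.

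If riboflavin matches throughout use, the media need no adjustment.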